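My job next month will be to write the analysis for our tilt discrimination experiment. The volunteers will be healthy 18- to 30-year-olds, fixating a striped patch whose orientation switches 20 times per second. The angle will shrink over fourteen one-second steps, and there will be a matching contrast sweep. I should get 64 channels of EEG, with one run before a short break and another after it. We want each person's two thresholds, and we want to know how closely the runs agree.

My habit would be to take the whole-head average reference and look at Oz. But thresholds are decided at the faint steps, where a small loss in z can turn a significant response into a miss. For this stimulus in healthy young adults, an occipital cluster reference gives higher z-scores and closer agreement within a session. That is the part of the script I most need to get right.

So, after repairing bad channels, I will compute R = mean(O1, O2, Oz, POz, Iz) at each sample and replace every channel with channel − R.

It feels odd to have the peak electrode in R. Still, the result at Oz is just 0.8 times its difference from the mean of the other four, and a constant multiplier drops out of a z-score. What would ruin things is averaging the five re-referenced traces, whose sum is zero. I will keep them apart.

Within each run, I need one time-domain average of the one-second epochs per step. The Fourier transform comes after averaging, so that activity unlocked to the stimulus tends to cancel. From the 20 Hz amplitude I subtract the mean of twelve neighboring bins, 13–18 and 22–27 Hz, and divide by their standard deviation.

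For each volunteer and condition, I will retain the electrode with the largest mean z over the seven easiest steps. Scanning from easy to hard, the threshold is the last nonsignificant step with three or more of the four steps before it above 2.33.

I expect tilt to remain the less stable measure, so I will report run-to-run agreement separately for tilt and contrast. The five-electrode reference goes into the first version of the script for both.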